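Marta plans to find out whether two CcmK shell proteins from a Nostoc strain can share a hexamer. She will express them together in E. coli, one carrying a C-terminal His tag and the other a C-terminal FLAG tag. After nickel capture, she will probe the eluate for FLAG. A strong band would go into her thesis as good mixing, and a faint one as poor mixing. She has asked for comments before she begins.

A quick verdict of poor mixing could dismiss a pair that co-assembles. Synechocystis CcmK3 and CcmK4 form mixed hexamers, yet signal more weakly with same-end tags than with N-terminally His-tagged CcmK4 and C-terminally FLAG-tagged CcmK3. For her untested pair, Marta should use a soluble bait, include it paired with its own FLAG-tagged copy, and check recovery on a stained gel. Scarce or fragmented bait calls for trying its tag at the other end. Good bait with a faint partner calls for trying the same with FLAG. She should keep a design giving intact bait and a clear band that disappears when separately expressing cells are mixed before lysis.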